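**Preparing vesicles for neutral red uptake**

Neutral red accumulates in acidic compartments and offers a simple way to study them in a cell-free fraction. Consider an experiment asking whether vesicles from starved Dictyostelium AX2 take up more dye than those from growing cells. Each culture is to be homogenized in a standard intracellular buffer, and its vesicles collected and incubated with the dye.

The homogenization buffer deserves the most attention. Monovalent ions exceeding approximately 25 mM during isolation cause these vesicles to clump and lose acidity, so dye uptake understates their original capacity. A low-salt HEPES/Tris buffer with 210 mM sucrose, used with rapid, cold differential centrifugation, gives mildly acidic vesicles in routine practice. Added ATP should not be relied upon to reverse losses.

Experience differs between laboratories. Divide a culture between the two buffers and compare vesicle pH and aggregation, repeating with fresh batches. Choose low-salt sucrose unless the standard buffer preserves acidity and dispersion equally well.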